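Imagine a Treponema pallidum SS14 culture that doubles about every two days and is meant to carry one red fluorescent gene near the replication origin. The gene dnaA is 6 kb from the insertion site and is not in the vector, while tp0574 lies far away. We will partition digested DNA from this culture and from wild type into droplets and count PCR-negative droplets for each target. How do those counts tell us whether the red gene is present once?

Random loading leaves a fraction e^(−λ) of droplets negative, so λ = −ln(negative/total). At equal input, λ_red/λ_reference equals copy number only if both sites are equally abundant and equally well detected. In SS14, that fails with tp0574: single copies here read one-third to two-thirds high. The suspected reason is that unfinished chromosomes have already duplicated the origin region. Neighbors would share that factor, cancelling it on division, and dnaA does remove most of the excess. Therefore, calculate λ_red/λ_dnaA and judge it against the native-site/dnaA range from identically harvested wild-type replicates.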